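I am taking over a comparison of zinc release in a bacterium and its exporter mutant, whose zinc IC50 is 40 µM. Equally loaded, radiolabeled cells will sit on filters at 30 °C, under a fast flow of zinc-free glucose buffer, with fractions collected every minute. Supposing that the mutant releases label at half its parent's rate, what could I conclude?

I am measuring a living process through a solution applied to every sample, which makes me ask whether the solution changes the process. Fluorescent probes for an endosomal lipid do so by tying up their target, dispersing a compartment that needs it.

In efflux assays, the equivalent is a chase of unlabeled zinc. Near a strain's inhibitory concentration it can slow tracer loss, probably by overloading the cells, and so sensitive a mutant would be an easy victim.

But overload requires a supply of zinc, and this buffer has none. Released label is simply swept away. A chase has to be judged by the metal dose it delivers, which here is zero for both strains. I will run the protocol unchanged, compare the fitted rate constants, and conclude that the mutation halves zinc release under these conditions.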